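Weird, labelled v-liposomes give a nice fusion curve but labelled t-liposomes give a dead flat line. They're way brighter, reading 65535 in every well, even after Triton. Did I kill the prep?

Your prep is probably fine. 65535 is the maximum a 16-bit reader can report, so the detector is saturated and any fusion is hidden.

- Lower the gain until a Triton-treated well of the labelled t-liposome reaction reads about 45000, then keep it fixed for the run.
- If it still saturates, use less of both liposome populations, keeping their ratio, and expect slower fusion.
- Check that Triton now gives a clear jump. If it barely does, the extra brightness may mean missing or bleached rhodamine. Otherwise, you probably just have more labelled lipid per well.

The clipped readings can't be recovered, so rerun with fresh aliquots, including a control with the t-liposomes preincubated with soluble synaptobrevin to confirm that the rise is SNARE-dependent.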